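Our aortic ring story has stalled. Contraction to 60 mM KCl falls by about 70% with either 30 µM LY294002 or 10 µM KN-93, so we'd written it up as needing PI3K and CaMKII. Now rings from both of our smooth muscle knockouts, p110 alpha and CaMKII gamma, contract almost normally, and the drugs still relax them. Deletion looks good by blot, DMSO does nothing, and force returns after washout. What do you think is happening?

My best bet is that both drugs are blocking L-type calcium channels. KCl contraction depends on these channels, and both compounds can inhibit them at your concentrations independently of their kinase targets. That fits the reversible relaxation in the knockouts. Compensation by CaMKII delta or another PI3K isoform is less likely, since it would have to explain both lines.

I'd run these in order:

- Test 10 µM KN-92 and 30 µM LY303511, analogues that spare the intended kinases. Relaxation points to an off-target effect, although a negative result doesn't exclude one.
- Try 1 µM pictilisib or 100 nM wortmannin. Normal contraction despite loss of phospho-Akt argues against PI3K redundancy. Keep wortmannin low because micromolar doses inhibit myosin light chain kinase.
- Bypass the channels by contracting alpha-toxin-permeabilised rings with buffered calcium. Both drugs should lose most of their effect.
- For direct evidence, record barium currents in isolated myocytes, with 1 µM nifedipine as the reference. Fura-2 responses to KCl are an easier but less specific substitute.

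If these point back to the kinases, try CaMKII delta knockdown in the gamma knockout, and TGX-221 for p110 beta.

Hold the claim that both kinases are required. For now, your data show that p110 alpha and CaMKII gamma are each largely dispensable for KCl contraction.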